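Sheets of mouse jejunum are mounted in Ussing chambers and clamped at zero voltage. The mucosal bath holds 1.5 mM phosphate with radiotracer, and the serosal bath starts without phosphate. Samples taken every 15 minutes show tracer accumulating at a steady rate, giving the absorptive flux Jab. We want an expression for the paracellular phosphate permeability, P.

At donor concentration C, carriers and diffusion both deliver tracer:

Jab = Vmax·C/(Km + C) + P·C.

Saturation caps the first term at Vmax, which can exceed P·C even when carriers are scarce. Jab/C therefore overestimates P.

To isolate diffusion, give matched tissue 1.5 mM labeled phosphate serosally and none mucosally. At zero voltage, diffusion is symmetric, so this reverse flux is Jba ≈ P·C, barring secretion or edge damage.

Hence P ≈ Jba/C, and active flux is approximately Jab − Jba. Accept Jab/C only when both directions match.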